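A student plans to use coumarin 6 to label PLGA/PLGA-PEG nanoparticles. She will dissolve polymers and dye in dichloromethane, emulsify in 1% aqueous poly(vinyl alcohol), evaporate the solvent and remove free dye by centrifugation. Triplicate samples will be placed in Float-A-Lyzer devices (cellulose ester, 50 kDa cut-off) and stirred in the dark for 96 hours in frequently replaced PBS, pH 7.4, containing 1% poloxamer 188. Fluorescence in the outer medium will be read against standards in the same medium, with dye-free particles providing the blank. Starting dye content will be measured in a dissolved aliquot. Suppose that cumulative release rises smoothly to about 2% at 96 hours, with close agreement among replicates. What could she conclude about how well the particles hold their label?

She could conclude that about 2% of the dye reached the outer medium in 96 hours, but not that the other 98% stayed in the particles. They may hold their label well, but this experiment alone cannot establish it.

To be counted, released dye must stay dissolved and cross the membrane. Coumarin 6, at 350 Da, is far below the cut-off, but it is barely soluble in water and readily sticks to surfaces. Could that hide substantial release? If only a tenth of the released dye got through, a true loss of 20% would read as 2%, and recovery that poor is plausible for such a hydrophobic compound. Poloxamer 188 is a weak solubilizer, and any dye held in aggregates would cross slowly. Dye lingering inside the device would also suppress further release, even with frequent changes of the outer medium.

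These effects all make retention look better. The standards and blank cannot reveal them, and membrane-limited transport would also give a smooth curve with close replicates.

She should run a comparable amount of free dye through identical devices, then measure it inside, outside and in a solvent extract of the membrane. She should also pellet the incubated particles and compare their dye content with the starting value. Prompt, nearly complete passage of free dye, together with nearly full recovery from the particles, would support good retention in this medium.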